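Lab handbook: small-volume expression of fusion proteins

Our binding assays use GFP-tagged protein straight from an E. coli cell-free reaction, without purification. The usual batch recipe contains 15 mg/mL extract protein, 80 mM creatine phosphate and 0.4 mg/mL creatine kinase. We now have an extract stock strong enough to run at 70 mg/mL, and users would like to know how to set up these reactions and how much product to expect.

Most people would add more extract to the usual premix and adjust magnesium. That can lose most of the yield, because concentrated extract needs more nucleoside triphosphates (NTPs).

1. Make a separate NTP stock so it can be varied. Final 1× is 1 mM each ATP and GTP plus 0.67 mM each CTP and UTP.
2. Run 1×, 2× and 3× at both 15 and 70 mg/mL, starting near 14 mM added magnesium. This step matters most. Extra NTPs inhibit dilute extract, so its optimum will mislead you.
3. Continue toward 6× if yield keeps climbing, since optima vary between systems.
4. Readjust magnesium at the best level, counting extract carryover. Each 1× brings about 3.3 mM of magnesium-binding nucleotide.
5. Quantify fluorescent bands from unboiled samples on SDS-PAGE beside purified standards, because dense extract autofluoresces.
6. Repeat on another day. The supporting evidence covers one reporter and one extract preparation method, so fusions need checking.

Expect to approach the ordinary yield, with little gain beyond it. If you only need product, the ordinary recipe may suffice.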